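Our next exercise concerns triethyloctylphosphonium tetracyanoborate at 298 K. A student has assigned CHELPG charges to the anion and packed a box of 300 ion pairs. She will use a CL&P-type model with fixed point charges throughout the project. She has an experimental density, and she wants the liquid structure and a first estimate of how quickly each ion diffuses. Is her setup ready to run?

Yes, it is. You may remember that CHELPG charges on this anion can lead to aggregation and severalfold slower diffusion when Drude particles are added. In that setting, we would switch to atomic dipole moment corrected Hirshfeld charges and scale only the cation–anion Lennard-Jones well depths. But her model has fixed charges from beginning to end. There are no induced dipoles to bring on that failure, and CHELPG remains a reasonable choice.

She should therefore proceed in the ordinary way. She averages equivalent atoms, checks the total charge, equilibrates at constant pressure and compares the density with experiment. From the production trajectory, she calculates radial distribution functions and takes each diffusion coefficient as one sixth of the slope of the mean squared displacement in its linear region.

Her report should mention that nonpolarizable ionic liquid models with full charges generally underestimate mobility. That is a familiar limitation of a first estimate, and it gives her no reason to change charge schemes.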